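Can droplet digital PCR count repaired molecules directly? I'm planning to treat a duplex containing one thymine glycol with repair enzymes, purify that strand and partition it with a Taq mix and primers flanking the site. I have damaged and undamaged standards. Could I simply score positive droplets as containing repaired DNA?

Taq can read through thymine glycol, so unrepaired strands could light up droplets. Start with a primer covering the lesion and ending one base past it (+1), non-proofreading Taq and touchdown cycling. In synthetic hairpin qPCR, that placement alone suppresses amplification up to about 50-fold, beating earlier endings. A delay might vanish in an endpoint count, though. Run equal amounts of both standards in droplets with primers ending several bases early and at −1, 0, +1 and +2. Keep whichever best silences damaged DNA while counting undamaged DNA well. If none does, switch to real-time PCR.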